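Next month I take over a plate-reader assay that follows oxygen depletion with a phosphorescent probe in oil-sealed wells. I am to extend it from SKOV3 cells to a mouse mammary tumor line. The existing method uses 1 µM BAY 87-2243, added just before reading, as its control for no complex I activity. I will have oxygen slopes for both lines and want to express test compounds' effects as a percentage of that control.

Every percentage will depend on the control being fully blocked. If the mammary cells keep respiring at 1 µM, weak test compounds will look stronger than they are. B16-F10 mouse melanoma needs about twenty times the SKOV3 dose of this drug for an acute block, though only about twice the dose of EVP 4593. A different oxygen sensor does nothing to remove such a gap.

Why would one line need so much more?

That is unsettled. A difference between mouse and human at the drug's predicted binding site could be responsible, or B16-F10 might handle drugs differently. No species rule is established, so I can't just multiply by twenty for another mouse line.

First I'll titrate FCCP alone to find the maximal rate. Then I'll prepare inhibitor concentrations below and well above 1 µM, all with the same DMSO content, at most 0.1%. Since the wells are sealed, I'll use parallel wells for the usual sequence: basal, inhibitor, inhibitor with oligomycin, those two with FCCP, and finally rotenone with antimycin A as well. My candidate is the lowest concentration at which the FCCP slope is no greater than that final background.

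Next comes specificity, for which I need an isogenic complex I knockout, such as one lacking NDUFS3. I'll grow it and the parent for 72 hours with candidate or vehicle, in high-glucose medium supplemented with pyruvate and uridine. Only the parent should slow. The number itself tells me little, since 20 µM BAY 87-2243 spares B16-F10 knockouts while 20 µM EVP 4593 slows them.

Last, I'll permeabilize cells and confirm that the drug sharply cuts ATP synthesis from pyruvate/malate while leaving synthesis from succinate running.

If the knockout slows, I'll change dose or inhibitor. Otherwise, the confirmed concentration becomes this line's control, and I'll calculate percentages against it.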